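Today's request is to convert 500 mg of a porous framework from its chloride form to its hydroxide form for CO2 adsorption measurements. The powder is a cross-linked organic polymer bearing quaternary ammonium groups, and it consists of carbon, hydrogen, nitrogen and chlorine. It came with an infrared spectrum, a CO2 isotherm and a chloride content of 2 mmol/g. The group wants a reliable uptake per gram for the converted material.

Most people would reach for aqueous KOH, and I should consider whether it could add unwanted solid to the sample. It can with Co2Cl2(bbta), where concentrated hydroxide probably strips cobalt from the linker and leaves Co(OH)2. For that compound I would use three 24-hour, room-temperature soaks in 1 M aqueous ammonia, each at 1 mL per mg. I would also check the purity, since outcomes vary among laboratories.

This polymer, however, contains no metal. Its chloride simply balances fixed organic charges, and there is nothing from which a metal hydroxide could precipitate. A high hydroxide concentration helps displace the chloride, so I will use KOH as usual.

1. I will prepare 1 M KOH in freshly boiled, cooled water and keep it capped to limit carbonate formation.
2. I will agitate the powder gently in 50 mL for a few hours at room temperature. That provides 50 mmol of hydroxide for 1 mmol of chloride.
3. I will filter and repeat twice with fresh solution.
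4. I will acidify a portion of the last filtrate with nitric acid and add silver nitrate. If it turns cloudier than a reagent blank, I will run another exchange.
5. I will wash with CO2-free water under nitrogen until the washings are nearly neutral and their conductivity is low. Leftover KOH would take up CO2 and distort the result.
6. I will dry under vacuum at room temperature, avoiding heat and harsh drying because quaternary ammonium hydroxides can degrade under those conditions.
7. I will measure residual chlorine and compare the infrared spectrum with the original to look for damage.
8. I will transfer the solid under nitrogen, weigh it, and collect the isotherm under the conditions used for the chloride form.

If those routine checks are satisfactory, I can report the uptake per gram along with the drying conditions.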